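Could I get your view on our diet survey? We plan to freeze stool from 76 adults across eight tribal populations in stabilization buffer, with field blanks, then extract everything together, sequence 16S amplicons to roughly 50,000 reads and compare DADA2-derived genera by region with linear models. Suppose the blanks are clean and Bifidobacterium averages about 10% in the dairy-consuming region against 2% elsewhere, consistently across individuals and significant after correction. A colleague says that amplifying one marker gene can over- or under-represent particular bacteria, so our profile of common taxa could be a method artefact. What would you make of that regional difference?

My worry was that primer matching and 16S copy number make some genera look more abundant than they are. But every sample gets the same buffer, extraction and primers, so Bifidobacterium should be skewed in the same direction everywhere. To invent a fivefold gap, the regions would need to carry bacteria that amplify very differently, and primer sites are largely conserved within this genus. The pattern also holds across individuals, with clean blanks. So bias could shift the exact percentages, but it hardly explains the contrast. Dairy is a plausible cause, since bifidobacteria ferment lactose, although regions differ in other ways. I'd report that Bifidobacterium really is relatively more abundant in the dairy-consuming region.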